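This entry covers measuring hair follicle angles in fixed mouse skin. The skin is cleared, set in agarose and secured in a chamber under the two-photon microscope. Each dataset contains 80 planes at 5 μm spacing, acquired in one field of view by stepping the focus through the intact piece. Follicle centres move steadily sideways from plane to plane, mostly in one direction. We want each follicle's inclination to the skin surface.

A steady sideways shift needs an independent reference, such as embedded spherical beads, when a block is cut between images or its planes are stitched separately. Small offsets can then accumulate into a false tilt. These stacks come from focusing through one field of an intact specimen, with no cutting or stitching, so measure the angles directly.

1. Convert voxel positions to microns, using the usual axial calibration for the clearing medium, because the angle depends on the depth scale.
2. Mark each follicle's centre in every plane where it is distinct. Using many points reduces the effect of a misplaced mark.
3. Fit a straight line to those centres as acquired. Registering the planes to one another could remove real slope.
4. Fit a plane to the nearby skin surface, since the piece may not lie level.
5. Calculate the inclination as arcsin(|u·n|), where u is the line's unit direction and n is the surface's unit normal.
6. Summarise by animal, because follicles from one mouse are not independent replicates. Report their shared lean as anatomy.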